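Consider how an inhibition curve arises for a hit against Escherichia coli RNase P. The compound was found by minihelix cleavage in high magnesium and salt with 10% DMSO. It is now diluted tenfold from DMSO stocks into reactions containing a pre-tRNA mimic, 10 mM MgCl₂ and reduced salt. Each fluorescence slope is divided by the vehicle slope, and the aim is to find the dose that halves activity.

Assuming independent effects, write the rate as v = v₀ × s × f, where v₀ is the solvent-free rate, and s and f are the fractions surviving solvent and compound. Dividing by the vehicle rate, v₀ × s, cancels s, concealing even severe solvent inhibition.

Yet s depends on substrate and buffer. It can stay near one up to roughly 30% DMSO under screening conditions, but only 2% under these follow-up conditions. Limits vary, so measure s = vehicle rate / v₀ across 0–10% DMSO. If it falls, try fresh PEG 200 stocks, checking solubility and remeasuring s.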